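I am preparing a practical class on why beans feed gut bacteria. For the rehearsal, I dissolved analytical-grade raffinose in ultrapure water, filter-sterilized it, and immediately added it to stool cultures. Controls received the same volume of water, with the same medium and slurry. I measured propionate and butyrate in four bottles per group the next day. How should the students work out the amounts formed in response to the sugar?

Have them calculate the raffinose mean minus the control mean for each acid, with a confidence interval.

Separate starting measurements become necessary with food digests, which can bring their own acids into a culture even after long dialysis. You added a fresh solution of pure sugar, which supplies neither propionate nor butyrate. Whatever came from the slurry and medium was shared by both groups and cancels in the subtraction. The students can therefore read the final difference as the net amount formed because raffinose was added.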